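A few days in a refrigerator can strip respiratory syncytial virus of most of the "prefusion" shape of its surface protein F. The protein refolds by itself, irreversibly, yet an antibody that recognises both shapes still finds it present.

My other reading concerned yeast membranes, where a fatty acid product is split by resident enzymes during the assay. Counting intact product alone makes the best substrate look poor, although the missing label survives as free acid. In each case, waiting changes the form while the material remains.

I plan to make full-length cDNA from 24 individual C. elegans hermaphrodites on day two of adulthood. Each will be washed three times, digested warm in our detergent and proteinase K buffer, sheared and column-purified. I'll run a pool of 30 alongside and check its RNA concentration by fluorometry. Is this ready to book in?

I too have an incubation in which the target can change, followed by a check that counts altered material. Full-length RNA is my prefusion protein, and the fluorometer is my undiscriminating antibody. The chemistry is probably nearer the yeast case, with the worm's nucleases cutting during slow lysis. My libraries would favour 3′ ends, and I might call the scatter individuality. Unlike the split fatty acid, the pieces can't simply be added up to recover my answer.

So it isn't ready. This digestion leaves worm RNA plentiful but substantially degraded, whereas milling without it gives a comparable amount essentially intact. I'll put washed worms straight into 350 µL of RLT with 1% beta-mercaptoethanol and a 5 mm steel bead, trying two 2-minute runs at 20–30 Hz before purification. Three pilot pools must reach an RNA Quality Number of 8. Since pools can't vouch for every individual, I'll also inspect each worm's cDNA sizes.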